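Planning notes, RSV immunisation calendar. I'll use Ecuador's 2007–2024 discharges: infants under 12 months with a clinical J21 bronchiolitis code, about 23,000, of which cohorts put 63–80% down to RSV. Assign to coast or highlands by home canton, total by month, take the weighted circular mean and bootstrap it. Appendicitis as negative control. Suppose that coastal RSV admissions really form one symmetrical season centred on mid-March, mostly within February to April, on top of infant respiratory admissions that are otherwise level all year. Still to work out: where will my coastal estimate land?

The circular mean treats each month as a direction around the year, weighted by its admissions, and reports where the summed arrow points. Counts spread evenly around the year cancel, while a symmetrical season points to its own centre.

J21 also captures other viruses, here roughly 20–37% of cases. Could they pull the date away from RSV? They would need a seasonal peak of their own at a different time, and here the other admissions are level all year. They therefore shorten the mean arrow, making the season look less concentrated, without turning it. Unequal month lengths should shift it by only about a day at most.

With presumably several thousand coastal admissions and most RSV falling within three months, the direction will be well determined. As a rough estimate, the bootstrap interval should extend a few days either side.

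My coastal estimate will land in mid-March, about 75° round from 1 January. I can build the calendar around that centre, with infants protected before admissions climb in February.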